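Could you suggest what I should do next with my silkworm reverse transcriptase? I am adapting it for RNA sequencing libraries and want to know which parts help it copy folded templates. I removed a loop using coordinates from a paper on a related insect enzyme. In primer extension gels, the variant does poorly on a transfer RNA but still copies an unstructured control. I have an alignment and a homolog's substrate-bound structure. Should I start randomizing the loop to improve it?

First check whether those coordinates removed a hinge residue that grips the substrate. One lost contact could cause this defect while sparing your easy template.

Mark substrate contacts near both endpoints on the structure. Then make an interior deletion that keeps them, your current deletion with only the suspect residue restored, and an alanine mutant of that residue in the intact enzyme. Compare them with wild type on transfer RNA over a thousandfold enzyme range. If the first two work and the third is impaired, the hinge explains your result, and the loop body is dispensable in this assay.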